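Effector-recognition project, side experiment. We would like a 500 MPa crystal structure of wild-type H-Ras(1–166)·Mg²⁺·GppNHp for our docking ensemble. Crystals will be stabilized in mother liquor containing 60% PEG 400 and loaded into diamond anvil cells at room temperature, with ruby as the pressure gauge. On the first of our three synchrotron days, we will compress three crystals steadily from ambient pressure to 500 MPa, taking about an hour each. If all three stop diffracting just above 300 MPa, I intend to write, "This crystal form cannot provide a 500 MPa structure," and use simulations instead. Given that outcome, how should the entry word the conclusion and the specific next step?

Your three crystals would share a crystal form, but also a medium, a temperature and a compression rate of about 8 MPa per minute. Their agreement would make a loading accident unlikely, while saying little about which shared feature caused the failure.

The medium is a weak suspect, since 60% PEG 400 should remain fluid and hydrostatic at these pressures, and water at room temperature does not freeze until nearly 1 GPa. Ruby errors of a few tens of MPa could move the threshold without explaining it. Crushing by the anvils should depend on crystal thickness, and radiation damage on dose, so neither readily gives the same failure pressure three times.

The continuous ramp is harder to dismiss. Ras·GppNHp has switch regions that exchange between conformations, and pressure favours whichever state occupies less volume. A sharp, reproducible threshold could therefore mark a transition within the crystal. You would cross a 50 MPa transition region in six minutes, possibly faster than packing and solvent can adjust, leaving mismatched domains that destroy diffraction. Your three synchrotron days also include two nights, and a loaded cell can sit under pressure without using any beam. Since nothing says the lattice relaxes in minutes, why restrict it to minutes? You can afford half a day. The harder choice is the holding pressure, because a crystal parked at or above the threshold may already be disordered when its wait begins.

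The answer here rests on experimental measurements of Ras crystals and cannot be calculated from your three failures. They tend to give good data at 500 MPa if they first spend a night at roughly 200 MPa, well below the point where diffraction disappears. The evidence is narrow, and neither the best pressure nor the shortest adequate hold is known. One fresh crystal treated this way would give you a first answer on day two.

Write: "Diffraction was lost just above 300 MPa during continuous compression; this crystal form may well reach 500 MPa by another route. Next, we will keep a fresh crystal at about 200 MPa overnight, remeasure the pressure, and take it to 500 MPa for collection."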